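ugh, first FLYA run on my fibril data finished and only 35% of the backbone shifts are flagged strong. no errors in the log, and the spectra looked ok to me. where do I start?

Start by checking that your peak lists agree with each other and with what FLYA thinks they contain. A referencing offset or swapped axis won't necessarily produce an error. Also look at where the strong assignments fall: fibrils often have disordered segments invisible in CP spectra, so 35% of the sequence could be most of the core.

Count the peaks in your best 3D with one peak per residue, such as hCANH or CANCO. If the count is close to the number of strongly assigned residues, and those form continuous stretches, the run probably went well. Otherwise, work through these in order:

1. Check referencing and setup. Compare about ten isolated peaks across spectra, correct any offsets, and confirm that carbon is referenced to DSS, since TMS differs by about 2 ppm. Verify the experiment name and axis order in each list.

2. Match the tolerances to the scatter you just measured. Reasonable starting values are 0.3 to 0.5 ppm for carbon and nitrogen, and 0.05 to 0.1 ppm for protons, if detected.

3. Clean the lists. Remove noise, sidebands and truncation wiggles, and unfold aliased peaks. In the per-spectrum statistics in flya.txt, one list with a much lower assigned fraction is your first suspect.

4. Check the sequential experiments. If many of their peaks are missing, record more scans, particularly for CB, which helps identify residue types.

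5. Look for polymorphism. More glycine, serine or threonine signals than the sequence allows suggest multiple forms. Keep only the dominant set, or try a seeded preparation.

Rerun with at least 20 independent runs, changing one thing at a time. Strong only means that about 80% of runs agreed, so verify a few stretches in the strips. If progress stalls, fix those verified shifts, exclude regions you know are mobile, and run again.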